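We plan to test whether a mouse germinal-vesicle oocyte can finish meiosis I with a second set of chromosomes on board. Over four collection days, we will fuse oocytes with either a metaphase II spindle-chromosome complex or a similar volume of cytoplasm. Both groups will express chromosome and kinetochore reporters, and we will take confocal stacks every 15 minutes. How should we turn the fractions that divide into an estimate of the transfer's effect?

A quick ratio of the two filmed fractions would charge the transfer with an arrest that it cannot produce alone. Most of these recipients fail to reach anaphase under confocal time-lapse, yet the block is absent when they aren't imaged. Cytoplasm-only shams often stall on the microscope as well.

To see what the ratio contains, let T and S be the fractions of transfers and shams that divide unfilmed. Let filming multiply those fractions by a and b, respectively. The movies then supply:

Filmed transfers = T × a

Filmed shams = S × b

Filmed ratio = (T/S) × (a/b)

The transfer's own effect is T/S. The filmed ratio equals it only if a = b, and identical settings guarantee only equal exposure. A supposed filmed ratio of 0.5 could mean that T/S = 0.5 with a = b, or that T = S with a half as large as b. More movies cannot separate those readings, so T and S must be measured directly.

1. On each day, inject all oocytes with the reporters, and split both transfers and shams between the confocal and the incubator.
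2. Score polar body extrusion in all four groups at the same time, confirming segregation with chromosome spreads.
3. Calculate T/S from the incubator groups.
4. Obtain a and b by dividing each filmed fraction by its unfilmed counterpart.

Extra chromosomes might increase sensitivity to imaging, or all fused oocytes at this stage might suffer about equally. Claim the former only if a is clearly below b across days. Neither factor identifies the harmful part of the procedure, so lower illumination or an improved chamber is a first attempt whose success needs checking.

Report T/S as the effect of the transfer, and describe the additional loss in the movies as failure under live imaging.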